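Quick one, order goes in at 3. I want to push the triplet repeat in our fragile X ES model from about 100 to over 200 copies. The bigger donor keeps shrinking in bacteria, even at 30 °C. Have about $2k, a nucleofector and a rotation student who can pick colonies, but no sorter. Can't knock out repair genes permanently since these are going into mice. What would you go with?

I'd drop the donor and cut right beside the existing repeat, since repair sometimes expands it. Expect mostly unchanged or contracted clones, and possibly two rounds to pass 200.

Order wild-type or high-fidelity Cas9 nuclease, two or three modified sgRNAs cutting unique sequence within about 30 bp of the tract, a positive control guide, and GC-rich PCR reagents with betaine and a labeled primer. Avoid the promoter and start codon. That should fit your budget if you reserve a third for sizing.

Nucleofect about 100 pmol Cas9 with 120 pmol guide per 200,000 cells. Check the pools for cutting and larger products at day three, plate the best at 1,000 to 2,000 cells per 10 cm dish, and have your student pick about 200 colonies into duplicate plates. You won't need a sorter. Retest PCR blanks by repeat-primed PCR, since they may be your longest alleles, then confirm by Southern blot and check the flanks and karyotype.

If you get only deletions, try D10A nickase with the same guides. It comes second because some triplet repeats expand after a full cut but rarely, if ever, after a nick. That varies between labs and may not hold for CGG, so check one plate before scaling up. The fallback is a donor ligated in vitro, bypassing bacteria.

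Mice with over 200 repeats generally don't methylate and silence Fmr1 as patients do, so check that length alone gives you the model you need.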